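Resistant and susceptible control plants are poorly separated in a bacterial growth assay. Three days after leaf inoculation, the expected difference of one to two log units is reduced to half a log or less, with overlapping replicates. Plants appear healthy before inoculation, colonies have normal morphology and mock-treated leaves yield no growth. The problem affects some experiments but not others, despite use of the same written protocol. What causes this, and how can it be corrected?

The likeliest cause is variation in the effective inoculum, particularly a dose high enough that both genotypes approach the growth ceiling by day three. The absolute counts help distinguish the possibilities: compare good and bad experiments to see whether the resistant control rose or the susceptible control fell. Assuming Pseudomonas syringae on Arabidopsis, the main causes are:

1. Too much inoculum. Both genotypes reach about 10^7 to 10^8 CFU/cm². Infiltrate at OD600 0.0002 (about 10^5 CFU/ml), prepared by serial dilution from an accurately measurable suspension, and plate it to confirm the dose.
2. Variable humidity or temperature. Dry conditions limit growth in susceptible plants, whereas prolonged water soaking or heat weakens resistance. Let infiltrated leaves dry before covering, standardise watering and dome use, and log conditions at leaf height, aiming for a steady 22°C or so and 70 to 80% humidity. If the susceptible control is an rps4 knockout in Col-0, backup resistance can mask its phenotype at 22°C yet fail at 24°C. This may not hold in every lab, so grow and infect both controls at each temperature to check.
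3. Inconsistent bacterial cultures. Old cultures can establish poorly, while loss of an avirulence plasmid lets bacteria grow in resistant plants without altering colony appearance. Streak from the freezer for each experiment and maintain selection. Plating recovered bacteria with and without the plasmid's antibiotic reveals loss.
4. Plants already primed by stress. Drought, fungus gnats or thrips can raise defences in healthy-looking plants, lowering susceptible counts. Use pest-free plants aged four to five weeks, matching leaf position and inoculation time.

The quickest test is to inoculate both controls from one fresh culture at OD600 0.0001, 0.001 and 0.01, sampling on days zero, two and three. Use at least six plants per genotype and treatment, randomised across trays. Day zero counts should match between genotypes, at roughly 10^3 CFU/cm² for the lower doses.

Separation at a lower dose or on day two indicates saturation, so adopt those conditions. Low susceptible counts throughout point to chamber conditions, priming or poor cultures. If separation remains poor, genotype the controls and obtain a verified bacterial stock. For subsequent runs, set a minimum control difference in advance, such as one log, and repeat any that miss it.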